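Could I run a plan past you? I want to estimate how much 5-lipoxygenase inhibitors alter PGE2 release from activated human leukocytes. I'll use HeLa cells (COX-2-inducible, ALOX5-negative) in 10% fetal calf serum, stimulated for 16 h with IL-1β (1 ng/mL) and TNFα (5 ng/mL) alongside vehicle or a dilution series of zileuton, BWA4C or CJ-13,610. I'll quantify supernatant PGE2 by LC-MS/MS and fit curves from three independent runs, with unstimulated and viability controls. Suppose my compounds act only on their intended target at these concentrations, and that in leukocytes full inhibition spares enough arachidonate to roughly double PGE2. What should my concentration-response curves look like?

The obvious expectation is that PGE2 rises with inhibitor concentration and levels off at about twice vehicle, because blocking 5-lipoxygenase leaves more arachidonate for COX-2. But that requires 5-lipoxygenase to be consuming a good share of the arachidonate in the first place, so I have to ask whether HeLa can stand in for leukocytes here.

A difference between cell types might only change the size of the effect if both had the pathway. Your cells are ALOX5-negative, though, so there is no enzyme to inhibit and no arachidonate to spare. The cytokines will induce COX-2 and raise PGE2, but neither they nor the serum should supply a working 5-lipoxygenase pathway. And since we're assuming the compounds act only on their target, they have no other way to move PGE2. If a real curve did rise or fall with viability intact, it would point to an off-target action, for example on prostaglandin synthesis or export.

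To measure the shunt, I'd use cells with both pathways, such as human monocytes primed with LPS and then given a calcium-mobilising stimulus, and measure LTB4 and 5-HETE alongside PGE2 to confirm inhibition.

As planned, all three curves should be flat at the cytokine-stimulated vehicle level, above the unstimulated control, and that would tell you nothing about the doubling in leukocytes.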